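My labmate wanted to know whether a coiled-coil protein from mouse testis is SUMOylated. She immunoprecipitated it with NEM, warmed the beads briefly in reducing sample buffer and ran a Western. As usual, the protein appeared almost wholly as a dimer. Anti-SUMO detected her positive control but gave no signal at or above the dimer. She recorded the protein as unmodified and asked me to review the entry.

The conclusion is premature because the protein was still assembled when she probed it. SDS-resistant dimers can shield SUMO on a membrane while leaving other epitopes exposed. Her control shows that the antibody works, but cannot show that it reaches inside this dimer.

She should repeat the pulldown with NEM and deliberately dissociate the protein. Of five equal bead aliquots, one should be handled as before. The rest need extended incubation in reducing 2× SDS loading buffer (4% SDS, 200 mM DTT), provisionally for 5, 15, 30 and 60 minutes at 95°C. Breakdown would call for a cooler, longer treatment. She should choose the least severe condition that replaces nearly all dimer with a correspondingly stronger monomer band.

Blotting that aliquot beside the original preparation provides the real test. SUMO signal appearing about 15–20 kDa above monomer, overlapping her protein and sensitive to SUMO protease, would overturn the entry. Masking is only sparsely documented, so she may yet be right, but her negative needs successful dissociation as well as that control.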